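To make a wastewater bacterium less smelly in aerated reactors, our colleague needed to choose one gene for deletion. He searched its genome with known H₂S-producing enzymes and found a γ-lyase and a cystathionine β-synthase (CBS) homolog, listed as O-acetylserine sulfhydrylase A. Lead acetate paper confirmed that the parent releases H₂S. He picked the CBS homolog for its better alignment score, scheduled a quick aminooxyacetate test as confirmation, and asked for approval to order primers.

O-acetylserine sulfhydrylase A is CysK, which uses up sulfide to make cysteine. Removing it would probably worsen the smell, however well it aligns with CBS. Hold the order and run the inhibitor test first, comparing 50 μM aminooxyacetate with no treatment by methylene blue assay, corrected for cell density. Expect sulfide to climb, even with plentiful nutrients, most likely because CysK is blocked while the lyase continues producing. The evidence for this covers one species, which makes his test worthwhile. If sulfide climbs, keep cysK and make the lyase the first deletion candidate.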